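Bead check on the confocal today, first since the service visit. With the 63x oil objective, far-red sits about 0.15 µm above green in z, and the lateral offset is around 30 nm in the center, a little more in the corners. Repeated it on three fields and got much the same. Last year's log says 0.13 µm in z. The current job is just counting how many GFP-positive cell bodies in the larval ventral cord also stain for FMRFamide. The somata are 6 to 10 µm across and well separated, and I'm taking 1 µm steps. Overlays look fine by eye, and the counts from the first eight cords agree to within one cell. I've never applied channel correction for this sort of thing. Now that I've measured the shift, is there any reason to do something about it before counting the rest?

No, keep counting as you are. A 0.15 µm axial shift is about a seventh of one z step and at most 2.5% of a soma's diameter, and the lateral offset is smaller still. Neither could move signal from one well-separated cell onto another. It's also essentially last year's value, so the service hasn't changed anything that matters here.

Put today's numbers in the log. You'd want to correct for them if you later measure colocalization in objects near the resolution limit, such as vesicles or synaptic puncta.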